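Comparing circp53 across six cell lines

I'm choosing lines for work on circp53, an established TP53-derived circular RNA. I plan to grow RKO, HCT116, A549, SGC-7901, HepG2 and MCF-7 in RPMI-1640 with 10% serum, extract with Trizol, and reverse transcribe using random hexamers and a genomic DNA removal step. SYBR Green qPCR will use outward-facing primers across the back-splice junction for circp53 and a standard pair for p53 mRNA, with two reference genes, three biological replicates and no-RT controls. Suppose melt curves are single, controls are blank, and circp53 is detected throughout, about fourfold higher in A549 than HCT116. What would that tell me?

Let's follow a cell from flask to tube. It spends days in RPMI with serum, which supports all these lines even if some are usually kept in other media. Crowding or exhausted medium could alter TP53 transcription, and slower division lets stable circles accumulate. But a fourfold gap would need a marked, repeated difference in culture state, which is unlikely if we harvest healthy, subconfluent cultures. A brief wash is too short to change the circle pool much, and Trizol then stops metabolism.

Now we follow the RNA. The circle has no poly(A) tail, but random hexamers prime it well. Reverse transcriptase may go around it repeatedly, inflating its apparent abundance, although that should affect the same circle similarly in both lines. Could template switching on linear RNA mimic the junction? Such products would have to dominate the signal, which is unlikely for an established circle with a single melt peak. The blank no-RT controls exclude meaningful DNA contamination.

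So we can conclude that all six cultures express circp53, and that A549 has about four times the steady-state level of HCT116 relative to the reference genes. That makes A549 a sensible knockdown candidate and HCT116 a sensible overexpression candidate. The p53 mRNA measurement, with primers outside the circularised exons, will suggest whether the difference tracks overall TP53 expression. We should sequence the junction product once, and authenticate SGC-7901 before treating it as gastric, since it is a known HeLa-contaminated line.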